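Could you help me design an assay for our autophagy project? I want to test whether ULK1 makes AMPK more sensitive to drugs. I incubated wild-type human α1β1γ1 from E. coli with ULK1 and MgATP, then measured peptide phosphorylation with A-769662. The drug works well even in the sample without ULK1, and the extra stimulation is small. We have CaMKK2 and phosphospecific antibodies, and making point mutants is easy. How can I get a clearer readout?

Wild-type AMPK generally leaves E. coli with more than half its β1-Ser108 already autophosphorylated. That phosphate stabilises the drug pocket, so your control is already sensitised and ULK1 has little left to add. Switch to α1-C176S, which should arrive without it and remain activatable, with no phosphatase step. Kinase-dead D141A would also clear the background, but could not report activation.

1. Replace the cysteine two residues after the conventional Thr172 with serine, and express the complex without an upstream kinase. Keep β1, since ULK1 is not known to phosphorylate this site in β2.
2. Blot it beside wild-type for pSer108, pThr172 and total subunits. The mutant's behaviour rests on little evidence, so verify that both sites are blank, using CaMKK2-treated wild-type to validate the antibodies.
3. Confirm that combined AMP and A-769662 activate it.
4. Incubate it with MgATP, with and without ULK1, starting at 30 minutes. Look for pSer108 appearing without pThr172.
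5. Compare stimulation by 20 μM A-769662 in those samples.
6. Repeat with C176S plus β1-S108A. ULK1 modifies other AMPK sites, so credit Ser108 only with sensitisation that this control loses.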